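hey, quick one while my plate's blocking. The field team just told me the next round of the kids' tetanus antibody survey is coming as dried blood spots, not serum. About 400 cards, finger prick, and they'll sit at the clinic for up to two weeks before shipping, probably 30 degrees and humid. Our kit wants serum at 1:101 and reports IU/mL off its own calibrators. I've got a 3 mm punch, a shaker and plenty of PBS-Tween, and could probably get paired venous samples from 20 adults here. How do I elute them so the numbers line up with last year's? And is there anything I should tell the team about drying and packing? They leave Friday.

Elute two 3 mm punches in 300 µL of the kit's sample diluent, which matches the calibrators better than PBS-Tween. Each punch holds roughly 1.5 µL of serum, so that's already about 1:101. Seal, shake gently overnight at 4 °C, bring to room temperature, spin and load without further dilution. Include a blank paper control.

Two weeks of humid heat is your main risk, so send the team off with these instructions and supplies:

- Use Whatman 903 cards. Wipe away the first drop, then fill at least three circles with one large drop each, soaking through without layering or milking the finger.
- Dry flat for at least four hours, or overnight if humid, away from sun, heaters and insects.
- Pack each dry card in a gas-impermeable zip bag with two or three desiccant sachets and a humidity indicator. Check daily at first, replacing desiccant at 30%.
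- Refrigerate the sealed bags if possible, or use the coolest room and ship weekly.

On arrival, freeze them at -20 °C, and always let bags warm up before opening.

To line up with last year, collect serum and finger-prick spots from your 20 adults and run each pair on the same plate. Use the geometric mean serum-to-spot ratio as your correction factor, provided it holds across the range, or a log-log regression if it doesn't. Adults will mostly read high, so add mock spots around 0.1 IU/mL (or your survey cutoff), made from low-titer sera mixed 1:1 with washed group O red cells. Rerun some of last year's sera too, to catch kit lot drift. Children's lower hematocrit can shift the factor, so get a few pairs from them if consent allows. If agreement near the cutoff is poor, report an equivocal band.

Try to spot a few duplicate cards before Friday. Freeze one set and send the other to sit at the clinic and return with the samples, so you can measure the storage loss.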